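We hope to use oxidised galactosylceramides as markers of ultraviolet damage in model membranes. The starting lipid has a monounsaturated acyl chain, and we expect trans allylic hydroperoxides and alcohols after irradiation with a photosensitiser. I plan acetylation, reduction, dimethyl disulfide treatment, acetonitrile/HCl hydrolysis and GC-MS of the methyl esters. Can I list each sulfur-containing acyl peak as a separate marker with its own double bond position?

No, because one chain can supply two of those peaks. Some cerebrosides carrying a mixture of allylic acetates and alcohols come through that treatment mainly as isomeric mono(methylthio) thioethers. These tell you which three carbons formed the allylic unit, but leave open which two shared the double bond.

Skipping acetylation is no dependable escape. The normal bis adduct does form within a day from at least one free allylic alcohol, but acetonitrile/HCl destroys it and leaves mostly thioethers.

Use about 1.4 mg for your planned route, allowing four days at room temperature with dimethyl disulfide and iodine. Keep another 3.0 mg for hydrogenation over Adams' catalyst in ethanol, for 10 hours at room temperature. Hydrolyse that portion in 0.45 mL acetonitrile and 0.05 mL 5 N HCl for 4 hours at 75 °C, then acetylate and methylate.

Its keto and acetoxy chains show where the oxygen was, and the bond belongs between the other two carbons of the unit. Thioether peaks overlap, so minor isomers may stay unassigned. List as markers only the compounds supported by both portions.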